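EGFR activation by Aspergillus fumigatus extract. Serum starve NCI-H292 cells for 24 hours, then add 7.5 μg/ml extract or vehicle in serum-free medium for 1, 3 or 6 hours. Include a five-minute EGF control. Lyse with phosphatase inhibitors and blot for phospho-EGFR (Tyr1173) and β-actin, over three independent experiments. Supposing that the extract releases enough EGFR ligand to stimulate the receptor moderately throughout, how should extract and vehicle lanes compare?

Let's draw the chain from ligand to band. Released ligand binds EGFR, the receptors pair up, and their kinase domains phosphorylate several tyrosines on the cytoplasmic tails. Starvation lowers the background, and the phosphatase inhibitors preserve the signal when we lyse the cells.

We are watching only one tyrosine, so could activation happen at the others and pass us by? For that, the receptor would have to leave Tyr1173 almost untouched while phosphorylating its neighbours. But Tyr1173 is one of the major autophosphorylation sites, and we have stipulated ordinary ligand-driven activation. Different ligands can shift the balance among sites somewhat, which might alter the size of our increase but is very unlikely to abolish it. The five-minute EGF lane will confirm that the antibody and lysis conditions work.

Now let's consider time. Activated receptors are internalised and some are degraded, and because we normalise to actin, we measure the amount of phosphorylated receptor rather than the fraction phosphorylated. To erase the difference from vehicle, receptor loss would have to be severe. That can happen with hours of saturating EGF, but moderate stimulation engages only part of the pool at a time, while recycling and synthesis replenish it. We might therefore see some fading by six hours, but probably not disappearance. A total EGFR blot would help us interpret any decline.

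We should expect a stronger phospho-EGFR band, at about 175 kDa, in the extract lanes than in their time-matched vehicle lanes at 1, 3 and 6 hours. Vehicle bands should be faint, though autocrine signalling may keep them visible, and actin should be even. The extract signal will probably be well below the acute EGF control, so we should choose an exposure that suits the extract lanes.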